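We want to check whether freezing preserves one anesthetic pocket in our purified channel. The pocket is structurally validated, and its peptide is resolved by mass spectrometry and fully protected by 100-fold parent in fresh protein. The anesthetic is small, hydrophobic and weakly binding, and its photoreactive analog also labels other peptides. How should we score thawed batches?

The customary score counts only displaceable signal, and any such requirement can exclude unusual true cases. Demanding enrichment, for instance, can discard genuine coat proteins from crude algal lipid droplets. Likewise, real drug sites can stay labeled despite 100-fold parent, possibly because the probe binds tighter, so a discovery project would leave them unresolved and consult titrations, structures and function.

Some of your other peptides may mark such sites, but their status cannot change whether this pocket survives freezing. It already passes the test and has its own readout. Use ordinary protection. Label fresh and thawed protein with and without parent, calculate that peptide's labeled fraction, and compare the protectable portion between batches.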